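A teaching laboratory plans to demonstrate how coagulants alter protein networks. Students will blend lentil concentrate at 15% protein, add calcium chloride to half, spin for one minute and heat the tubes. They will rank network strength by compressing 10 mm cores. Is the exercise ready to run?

The exercise infers one property from a performance that depends on several, so an unmeasured difference could decide the ranking. Mice with spinal injuries illustrate this: the more capable group can walk worse, probably because pain makes them step guardedly.

Here the hidden difference is porosity. Calcium can weakly gel the raw suspension, so bubbles survive the spin. Heating, unlike pressure, enlarges them, and the resulting voids probably soften the cores. Students could learn that calcium weakens a network that is actually unchanged.

Two additions are needed. Have students slice and photograph both gels, and measure storage modulus at small strain and 1 rad/s. If the softer gel has more holes but the same modulus, they should suspect defects. If its modulus is also lower and no holes show, they may propose a weaker network.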